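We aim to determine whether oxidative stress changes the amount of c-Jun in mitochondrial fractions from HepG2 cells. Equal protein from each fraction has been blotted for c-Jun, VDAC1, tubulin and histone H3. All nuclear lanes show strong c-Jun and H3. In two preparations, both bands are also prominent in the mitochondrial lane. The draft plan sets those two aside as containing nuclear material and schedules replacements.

The two preparations will be excluded as proposed. A nuclear marker gives a false alarm when it also resides in mitochondria, as c-Jun and Jun-D can in these cells, so c-Jun alone would not have justified exclusion. Here, however, the same lanes contain prominent H3, a structural component of nuclear chromatin. The ordinary interpretation of contamination therefore holds, and that material could inflate our measurement. Replacements will be homogenized more gently and will enter the stress comparison once long exposures show no more than a trace of mitochondrial H3.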